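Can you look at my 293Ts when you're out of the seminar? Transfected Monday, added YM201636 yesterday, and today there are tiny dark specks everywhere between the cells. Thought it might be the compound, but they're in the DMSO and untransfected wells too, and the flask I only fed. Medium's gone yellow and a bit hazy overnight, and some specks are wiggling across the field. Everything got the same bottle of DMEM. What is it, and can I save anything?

That sounds like bacterial contamination. Overnight yellowing, haze and specks travelling across the field are the classic combination, and the flask you only fed rules out the compound and transfection mix. The shared DMEM, or something added to it, is the likeliest source.

I'd discard everything that got that bottle. Antibiotics tend to suppress an infection this heavy without clearing it, and the acid and bacteria will have compromised your vacuole results anyway. Take a photo at 40x for me to see, then bleach the cultures at 10% final for 30 minutes. Clean the hood, incubator, water tray and bath, and warn anyone sharing them.

Before binning the DMEM, put a few ml in a sterile tube at 37°C. Alongside it, incubate samples of your serum, PBS and trypsin in fresh antibiotic-free medium, plus that medium alone. Clouding within a day or two identifies the culprit. The serum matters most, since other people may be using it.

Thaw a new vial into entirely fresh reagents, or ask for a clean flask, and give thawed cells two passages before transfecting. Your plasmid and YM201636 stock are probably fine. Next time, split complete medium into 50 ml aliquots so one slip can't take out everything.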